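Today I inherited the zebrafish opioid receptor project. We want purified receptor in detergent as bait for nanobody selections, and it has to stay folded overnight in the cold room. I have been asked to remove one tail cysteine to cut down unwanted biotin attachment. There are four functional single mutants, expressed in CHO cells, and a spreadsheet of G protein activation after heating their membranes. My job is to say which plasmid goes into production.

I could just sort the spreadsheet, but my bait will sit in a micelle. The bilayer may hide the cost of losing a palmitoylated cysteine, and a substitution that hurts in membranes may hardly matter after purification. Even dropping the worst mutant could discard my best bait. I don't know how often rankings flip, or whether they do for fish receptors, so I need a direct comparison.

I'll purify all four alongside wild type into selection buffer, keeping detergent, ligand and cholesteryl hemisuccinate identical. At roughly 20 ng per activation reaction, small preparations will do. I'll try 41 °C, adjust until wild type fades measurably, and chill aliquots at intervals. Each score will be activity after heating divided by starting activity, both corrected for background. Those scores decide the plasmid.

The spreadsheet can't locate palmitate either. I'll request tandem mass spectrometry of chymotryptic digests of every construct, searching for an extra 238.23 Da on cysteine. The facility must skip reduction and alkylation, since reductants can cleave the thioester. I'll preserve any mapped site, then confirm that my choice survives a night in the cold room.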